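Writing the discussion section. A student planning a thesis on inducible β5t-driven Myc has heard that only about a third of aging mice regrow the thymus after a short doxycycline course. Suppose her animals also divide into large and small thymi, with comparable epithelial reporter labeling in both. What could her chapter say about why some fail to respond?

State that the cause is unknown. Comparable labeling makes gross failure of induction unlikely. Weaker Myc activity and a missed rare progenitor may each be offered as a possibility, but neither as a finding.

Sound grouping does not depend on settling the matter. Genotype and reporter both mix responders with nonresponders and so dilute the benefit of regrowth. Establish the response rate in a pilot, induce at least three times the responders required, and classify before challenge with ultrasound calibrated to cell counts. Present enlarged, unenlarged and control animals separately.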